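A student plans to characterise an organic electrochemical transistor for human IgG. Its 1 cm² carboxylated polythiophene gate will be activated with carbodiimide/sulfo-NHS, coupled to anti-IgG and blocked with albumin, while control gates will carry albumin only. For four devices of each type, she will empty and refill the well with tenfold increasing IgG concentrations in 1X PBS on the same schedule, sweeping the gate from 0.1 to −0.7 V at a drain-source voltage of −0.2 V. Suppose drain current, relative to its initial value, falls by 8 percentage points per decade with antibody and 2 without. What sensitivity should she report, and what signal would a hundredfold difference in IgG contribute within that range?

The albumin-only devices lose 2 percentage points per decade despite having no antibody, so some of the response is unrelated to specific recognition. Because concentration rises with each refill, disturbance from exchanging the electrolyte could look like a response to IgG, as could drift from repeated sweeps or nonspecific adsorption.

However, both sets of devices undergo the same exchanges and sweeps, in the same buffer and on the same schedule. To explain the difference, refilling would have to affect the antibody gates about four times as much as the controls, which is unlikely for the same protein-coated polymer. Its contribution is already included in the control slope and is removed by subtraction.

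**She should report an antibody-specific sensitivity of 8 − 2 = 6 percentage points of initial drain current per decade of IgG**, with current falling as concentration rises. She should give both raw slopes alongside it, together with the concentration range and the gate voltage at which current was read. The uncertainty comes from fitting each device separately and combining the standard errors of the two groups of four in quadrature.

A hundredfold difference is two decades. The antibody devices will show a total fall of 16 percentage points, of which 4 are background, so **specific IgG binding contributes a fall of 12 percentage points**.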